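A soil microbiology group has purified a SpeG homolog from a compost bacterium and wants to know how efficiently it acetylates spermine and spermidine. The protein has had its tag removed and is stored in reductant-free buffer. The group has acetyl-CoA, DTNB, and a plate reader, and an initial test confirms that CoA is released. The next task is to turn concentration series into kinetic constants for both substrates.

A quick assay started with buffer-diluted enzyme could put efficiency about three orders of magnitude too low and suggest spermine cooperativity that primed enzyme lacks.

To see why, suppose polyamine binding between subunits shifts SpeG into a more active state. Then v ≈ E·f·kcat·S/(K + S), where E is enzyme concentration, f is the primed fraction, S is polyamine concentration, and K is its half-saturating value. Without prior exposure, f may stay small and rise with S, depressing and bending the curve. Apparent turnover can fall tens of times while apparent K rises tens of times, and these errors multiply in kcat/K. Polyamine should therefore be present well before catalysis starts.

1. Prepare 70 mM Bicine pH 8.0, 40 mM NaCl, and 0.01% Triton X-100, without albumin.
2. Dilute enzyme to 100 µg/mL in this buffer with 4 mM test polyamine.
3. Make a 40× stock with 0.4 mM polyamine, initially targeting 1 nM final monomer for spermine or 2.5 nM for spermidine.
4. Dilute twentyfold into twice each final polyamine concentration, covering up to 1.5 mM final. Count the roughly 10 µM final carryover.
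5. Pre-incubate 50 µL per well, lengthening the wait until rates stabilize.
6. Add 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0. Incubate at 22°C for up to five minutes, reducing time or enzyme to approach 10% consumption.
7. Add 100 µL of 6 M guanidine-HCl, then 100 µL of 0.4 mM DTNB with 1 mM EDTA, both in 100 mM Tris pH 8.0. Read at 412 nm against enzyme-free blanks and thiol standards.
8. Fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), compare with n = 1, and calculate kcat = Vmax/E.

This mechanism is unproven, other conditions may contribute, and homologs may differ. Compare primed and unprimed enzyme with everything else identical, and report the addition order.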